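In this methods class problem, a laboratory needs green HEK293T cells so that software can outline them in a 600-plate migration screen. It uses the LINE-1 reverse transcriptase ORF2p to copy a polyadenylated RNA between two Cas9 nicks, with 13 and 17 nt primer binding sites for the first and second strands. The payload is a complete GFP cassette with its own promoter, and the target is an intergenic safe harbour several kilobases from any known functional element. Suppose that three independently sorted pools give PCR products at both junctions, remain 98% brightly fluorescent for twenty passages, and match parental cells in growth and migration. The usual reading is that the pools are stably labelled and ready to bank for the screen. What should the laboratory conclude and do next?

What has to be true of these cells is fairly modest. They must stay green enough to outline and migrate as their parents do, so I will follow the RNA into the genome and see whether anything threatens that.

ORF2p begins copying from a nicked strand, and I know that LINE-1 reverse transcription often stops early and leaves truncated inserts. Some cells may have received fragments. But those lacking a working cassette would have been discarded at sorting, and products at both junctions show that the intended joins exist in each pool. Leftover RNA, protein or nonreplicating DNA could give temporary fluorescence, but would be diluted away long before twenty passages. HEK293T cells can replicate plasmids carrying an SV40 origin, although unselected episomes are unlikely to keep three pools 98% bright for that long.

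ORF2p also recognises poly(A) tails and has its own endonuclease, so unless that activity was disabled, it could put copies elsewhere. Because the cassette carries a promoter, those copies could glow too, and junction PCR on a pool would not reveal them. I therefore cannot claim that every cell has one precise insertion at the safe harbour. Does the screen need that? The software sees the same outline wherever the GFP is encoded. Stray insertions would matter if they changed cell behaviour, and three independent pools match the parent in both growth and migration.

Small deletions or duplications at the primer binding sites are possible as well. They could ruin a protein fusion, but here they would fall kilobases from any known functional element, beside a cassette that evidently works. Silencing is the remaining practical worry, and twenty passages of sustained brightness have tested it directly.

None of these possibilities undermines the intended use, and mapping insertions or isolating clones would not change the decision. I am confident that the pools are stably labelled and suitable. The laboratory should bank enough vials to cover the 600 plates within the passage range already tested, and start the screen.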